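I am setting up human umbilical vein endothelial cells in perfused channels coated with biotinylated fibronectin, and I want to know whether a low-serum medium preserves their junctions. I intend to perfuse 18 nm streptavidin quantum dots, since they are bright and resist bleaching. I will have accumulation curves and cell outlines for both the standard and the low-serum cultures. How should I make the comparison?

Make FITC-avidin the tracer that decides between the media. On a capture substrate, resting rat microvascular endothelium gives an apparent permeability for streptavidin dots around four times that for the smaller avidin. A bright dot image could therefore condemn a medium that preserves junctions well. That behavior is known for one cell type and one dot formulation, so check for it in your human cells with parallel channels.

A reasonable starting protocol is 0.09 µM tracer in Ringer's solution containing 1% albumin. Verify linear fluorescence and spare binding capacity without cells. Then measure luminal intensity and image during brief tracer-free flushes, every 2 minutes for 20 minutes. Calculate P = (accumulation slope/luminal intensity) × (channel volume/wall area).

Afterward, add 10 nM platelet-activating factor as a leak control, and overlay the deposits on your outlines. Resting protein deposits may be barely visible.

List any dot values separately as apparent permeability, since they could reflect crossing, sticking or retention inside cells. Count low serum as harmful to junctions if it speeds avidin accumulation along cell borders.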